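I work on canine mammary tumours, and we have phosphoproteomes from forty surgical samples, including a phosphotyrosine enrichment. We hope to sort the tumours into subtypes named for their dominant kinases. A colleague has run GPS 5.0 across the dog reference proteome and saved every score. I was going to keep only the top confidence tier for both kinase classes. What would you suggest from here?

Scores like these come from models trained on annotated substrates, and annotations accumulate on sites that people study often. Different models may therefore rank the same sites highest. Although that explanation is unsettled, human GPS tyrosine sets do overlap more under strict cutoffs, across kinase families, while serine/threonine sets separate. If dog predictions do likewise, your subtype names could be arbitrary.

Find out using known dog phosphosites, including your own. Test tyrosine models at 15%, 9% and 4% false-positive rates, and separately test serine/threonine models at 10%, 6% and 2%. Calculate intersection over union for all pairs of substrate sets, and record how many kinases reach around 0.5 with a partner. Map those partnerships onto families.

For study bias, compare strict-tier kinase counts per site across groups with increasing database listings, using Kolmogorov-Smirnov tests on adjacent groups. Sparse canine annotation may leave this inconclusive.

Give each class the cutoff with the least overlap and workable coverage, even if one ends up loose and the other strict. Where strong overlap persists, name the subtype after the kinase group.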